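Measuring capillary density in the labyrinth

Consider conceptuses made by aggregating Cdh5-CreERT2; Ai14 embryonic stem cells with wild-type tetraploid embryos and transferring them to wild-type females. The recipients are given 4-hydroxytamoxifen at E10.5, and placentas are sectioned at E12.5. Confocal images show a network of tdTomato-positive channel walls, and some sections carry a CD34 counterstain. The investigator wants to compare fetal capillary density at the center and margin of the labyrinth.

A reporter can appear only in cells that carry it. In naturally bred conceptuses, trophoblast inherits both alleles, and this pulse labels sinusoidal giant cells and syncytiotrophoblast layer I while sparing layer II. Red walls then surround maternal spaces as well as fetal capillaries.

In these aggregates, however, trophoblast comes from the wild-type tetraploid partner. The stem cells supply the fetus and extraembryonic mesoderm, including the labyrinth's endothelium. Trophoblast has neither Cre nor Ai14, so red-walled channels can be read as fetal vessels in the ordinary way.

Sample fields systematically in each region, keeping imaging settings constant. Count profiles with a tdTomato-positive wall and divide by the labyrinth area sampled. Leave out round cells lying free in a lumen, since blood progeny of endothelium inherit the label. On the counterstained sections, divide double-positive endothelial cells by all CD34-positive endothelial cells to confirm that recombination is high and similar in both regions. Finally, compare center with margin within each placenta, treating placentas as the replicates.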